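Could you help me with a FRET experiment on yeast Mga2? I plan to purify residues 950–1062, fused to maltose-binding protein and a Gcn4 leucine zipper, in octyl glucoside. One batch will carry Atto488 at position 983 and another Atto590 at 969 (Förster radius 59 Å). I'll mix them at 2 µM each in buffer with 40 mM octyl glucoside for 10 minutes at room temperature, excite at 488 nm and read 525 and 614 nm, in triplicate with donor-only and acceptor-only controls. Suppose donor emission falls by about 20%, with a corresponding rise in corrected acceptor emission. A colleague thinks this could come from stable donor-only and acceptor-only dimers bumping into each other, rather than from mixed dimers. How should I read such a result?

Let's ride along with a donor dye. After absorbing a photon, it stays excited for about four nanoseconds, during which its protein moves roughly a nanometre. It therefore needs an acceptor already within about 10 nm. At 2 µM acceptor subunits, acceptor dimers are spaced roughly 100 nm apart, so well under 1% of donors have one close enough by chance. Collisions fall far short of 20% quenching.

Could detergent crowd the dimers together? With a critical micelle concentration around 20–25 mM, 40 mM octyl glucoside gives us roughly 200 µM micelles for 2 µM total dimers. Chance sharing is then around 1%. We would need persistent higher oligomers to get substantial transfer between dimers, and with soluble MBP attached and this much spare detergent, that is the less likely explanation.

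Now let's follow the subunit through the ten-minute wait. It begins with a partner from its own batch, so can it swap in time? The ordinary Gcn4 zipper is noncovalent and typically exchanges over seconds to minutes at room temperature, even while the population remains mostly dimeric. The detergent-solubilized transmembrane helices are unlikely to lock it shut. We should get substantial mixing, and incomplete exchange would only reduce the signal. With random pairing, half our donors have an acceptor partner, so 20% overall quenching means about 40% transfer within mixed dimers. That corresponds to roughly 63 Å, a plausible separation here.

We should read the result as FRET within mixed dimers formed by subunit exchange, with a negligible contribution from bumping. The distance remains approximate because it depends on labelling, exchange and flexibility. If your colleague wants a demonstration, excess unlabelled construct should suppress the signal by replacing labelled partners, whereas it would leave random donor–acceptor encounters essentially unchanged.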